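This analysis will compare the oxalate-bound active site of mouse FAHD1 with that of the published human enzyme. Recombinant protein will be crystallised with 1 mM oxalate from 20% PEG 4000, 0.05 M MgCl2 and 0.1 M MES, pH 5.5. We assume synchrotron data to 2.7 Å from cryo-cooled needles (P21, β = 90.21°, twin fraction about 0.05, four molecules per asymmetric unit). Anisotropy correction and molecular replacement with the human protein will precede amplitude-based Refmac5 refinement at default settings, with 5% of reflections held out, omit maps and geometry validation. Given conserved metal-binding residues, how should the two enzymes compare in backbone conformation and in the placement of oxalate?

I picture the enzyme sitting for days at pH 5.5 with far more magnesium than oxalate. Would it still hold its ligand? Magnesium complexes much of the oxalate, leaving perhaps tens of micromolar free as a rough estimate. But it also keeps the metal site filled, the complexed pool replenishes free ligand, and oxalate is mostly the dianion that chelates this site well. Substantial occupancy seems likely. A brief cryoprotectant transfer should preserve it, especially with both components included, and omit maps will check that.

I also wonder whether the nearly orthogonal cell hides twinning that would distort the model. At a fraction of 0.05, the other domain contributes only about 5% of each intensity. It would take far more to obscure the fold or misplace the ligand, so ordinary amplitude refinement is reasonable.

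I expect essentially the same backbone in both enzymes, with a core Cα deviation of roughly 0.5–1 Å and oxalate chelating magnesium through two oxygens in the same position. Differences should concentrate in the termini and mobile active-site lid. I would compare all four copies before attributing anything to species, and would not interpret shifts of a few tenths of an ångström at 2.7 Å.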